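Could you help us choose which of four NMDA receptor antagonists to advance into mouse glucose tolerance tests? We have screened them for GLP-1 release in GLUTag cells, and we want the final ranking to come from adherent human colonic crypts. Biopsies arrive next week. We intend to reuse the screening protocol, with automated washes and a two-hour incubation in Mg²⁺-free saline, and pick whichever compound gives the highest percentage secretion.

Settle the buffer before ranking anything. Unlike GLUTag cells, established crypts may lift rapidly without Mg²⁺, even when calcium is present. Lost crypts shrink the lysate, so your winner could simply mark the wells that shed most. This has been observed only informally, so use the first biopsies to check.

1. Fill the washer with saline containing 1.2 mM Mg²⁺, and default to that for incubations.
2. Pilot two-hour incubations at 1.2, 0.6, 0.3 and 0.1 mM, including all automated handling. Accept the lowest concentration matching 1.2 mM for crypt retention in fixed fields, LDH leakage, basal secretion and forskolin/IBMX response.
3. At that concentration, test each antagonist alone and with NMDA plus glycine, piloting 10 and 300 µM glycine.
4. Recheck attachment, spin supernatants, and rank only responses with preserved crypt counts and total GLP-1.
5. If Mg²⁺ cannot be lowered, try modest KCl depolarization with matched controls, or rely on the GLUTag ranking after confirming receptor expression.

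Do not discard a compound solely for inactivity with Mg²⁺ present, because most channels may already be blocked.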